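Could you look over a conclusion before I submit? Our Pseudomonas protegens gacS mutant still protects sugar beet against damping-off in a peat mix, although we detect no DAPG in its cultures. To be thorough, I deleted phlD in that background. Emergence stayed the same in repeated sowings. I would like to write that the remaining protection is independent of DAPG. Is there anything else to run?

Yes. So far you can say only that phlD is dispensable. Your double mutant retains PhlABC, which may stay active enough without GacS to turn outside phloroglucinol into DAPG. More sowings would repeat that ambiguity.

1. Most importantly, delete phlA in frame in the gacS background. Compare gacS, gacS phlD and gacS phlA on beet in the same peat mix.
2. Grow all three on agar with and without 50 µg/mL phloroglucinol. Measure inhibition, and measure DAPG by HPLC. Include solvent and phloroglucinol-only controls, and confirm that the dose is not itself inhibitory.
3. If only the phlA deletion weakens protection, and feeding rescues only the other two strains, DAPG is probably being made from external precursor. If both deletions weaken protection, internal synthesis is likely. If neither does, DAPG is probably dispensable in this mix.
4. Complement phlA and compare root colonization.

Evidence for this bypass in soil is narrow and indirect, so also assay your planted mix for phloroglucinol and DAPG.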